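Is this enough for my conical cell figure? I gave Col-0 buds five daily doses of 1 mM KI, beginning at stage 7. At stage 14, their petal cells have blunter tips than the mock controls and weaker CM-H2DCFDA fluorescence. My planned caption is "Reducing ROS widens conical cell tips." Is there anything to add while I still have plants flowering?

Add a superoxide stain, and expect the KI petals to be brighter. Although H2O2 forms downstream of superoxide, removing it for days can push the superoxide signal up. Your blunt tips could come from less H2O2, more superoxide or both.

Treat fresh buds with mock, KI or 5 mM n-propyl gallate, which should lower superoxide. Split stage 14 sibling petals between 40 µM dihydroethidium (DHE) and 10 µM CM-H2DCFDA, each for 30 minutes in 50 mM phosphate buffer, pH 7.4. Wash the latter three times and image as before. For DHE, excite at 514 nm and collect 520–600 nm. Choose its gain on KI petals, since mock settings may saturate, then check the other groups and keep it fixed.

Measure the central adaxial blade, subtract background, and divide treated by mock for each dye. Do check the direction and size yourself, because the evidence is only images and labs disagree. If DHE comes out above one, write "KI shifts the ROS balance and widens conical cell tips" and show both stains.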